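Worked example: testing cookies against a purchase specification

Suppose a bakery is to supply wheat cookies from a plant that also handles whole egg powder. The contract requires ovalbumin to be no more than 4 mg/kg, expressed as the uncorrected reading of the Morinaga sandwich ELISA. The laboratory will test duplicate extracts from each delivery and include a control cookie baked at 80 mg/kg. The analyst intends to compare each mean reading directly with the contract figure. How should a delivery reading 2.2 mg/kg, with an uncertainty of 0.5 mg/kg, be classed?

The contract defines its limit as an uncorrected kit reading. The number produced by the assay is therefore the very quantity to be judged, and the analyst's direct comparison is correct.

A limit on true content would require more. In baked wheat cookies, this kit detects about four fifths of the ovalbumin at levels like the control's, but only slightly more than a third at a few mg/kg. Correcting a trace result with such a control yields about half the real amount, so the sample would have to be judged against cookies dosed at the limit before baking. Here recovery never enters the calculation, and no low-level references are needed.

The analyst should extract the cookies as the kit directs, confirm that the standards and controls are acceptable, and convert absorbance to mg/kg using the standard curve and dilution factor. The mean is reported as an uncorrected Morinaga reading. Even with its uncertainty added, 2.2 mg/kg reaches only 2.7, well below 4, so the delivery is accepted as meeting the contract.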